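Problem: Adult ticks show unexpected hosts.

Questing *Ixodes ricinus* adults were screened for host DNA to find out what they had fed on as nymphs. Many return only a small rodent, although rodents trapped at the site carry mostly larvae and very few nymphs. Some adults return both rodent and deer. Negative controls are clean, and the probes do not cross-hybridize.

Likely cause: DNA from the larval meal can persist through two molts. It may be detected about as often as the nymphal meal, even when that newer meal is missed.

Action: Report each adult detection as "larval or nymphal meal, stage unresolved," including single hosts. Keep both hosts in mixed adults, since both meals may be real. Identify nymphal hosts from nymphs collected on animals.

Check: Findings are limited and vary between laboratories, so confirm the effect by assaying adults fed different known blood as larvae and nymphs.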